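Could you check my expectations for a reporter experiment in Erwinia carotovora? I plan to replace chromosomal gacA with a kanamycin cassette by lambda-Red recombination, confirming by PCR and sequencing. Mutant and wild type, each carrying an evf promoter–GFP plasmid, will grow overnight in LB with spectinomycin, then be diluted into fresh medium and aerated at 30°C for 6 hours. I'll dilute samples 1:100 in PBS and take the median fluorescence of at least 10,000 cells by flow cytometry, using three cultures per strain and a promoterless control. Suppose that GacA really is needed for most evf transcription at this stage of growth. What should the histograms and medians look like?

If this misled me despite correct sequencing and a clean promoterless control, where would I look? One place is outside the verified locus, or downstream of the cassette. The usual neighbour of gacA is uvrC, so polarity is possible, but reduced excision repair should hardly affect evf in unirradiated LB cultures. A stray mutation would have to alter reporter output severalfold, which is unlikely. Complementation would check both.

I also wonder about stable GFP carried over from the overnight culture. Six hours should allow several doublings to dilute it, and the mutant lacked GacA overnight too, so carryover is unlikely to hide the difference. I would record optical density at harvest to confirm comparable growth stages.

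I expect the wild type to form a broad peak well above the promoterless control on a logarithmic axis, with the whole mutant population shifted left in all three cultures. The mutant median should be severalfold lower after background subtraction, lying near or somewhat above the promoterless value, possibly with overlapping histograms. As a rough illustration, if GacA accounts for 80–90% of transcription, a background of 100 and a wild-type median of 1,100 would put the mutant around 200–300.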